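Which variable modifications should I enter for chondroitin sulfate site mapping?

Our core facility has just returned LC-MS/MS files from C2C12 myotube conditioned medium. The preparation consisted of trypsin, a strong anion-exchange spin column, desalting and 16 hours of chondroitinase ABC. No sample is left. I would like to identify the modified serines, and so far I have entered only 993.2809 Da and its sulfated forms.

Keep those, but add longer remnants, especially the octasaccharide at 1372.3924 Da with up to three sulfates of 79.9568 Da each. Initially, cover four successive 379.1115 Da additions to your hexasaccharide.

Your column also enriches nucleic acids shed by the cells. They can hinder chondroitinase enough that octasaccharides prevail after 16 hours, and your settings would miss them without warning. How much this affects myotube samples is uncertain, so compare intensities by remnant length.

In future preparations, follow desalting with benzonase (two hours, 37 °C, with magnesium), heat inactivation and ultrafiltration before adding chondroitinase.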